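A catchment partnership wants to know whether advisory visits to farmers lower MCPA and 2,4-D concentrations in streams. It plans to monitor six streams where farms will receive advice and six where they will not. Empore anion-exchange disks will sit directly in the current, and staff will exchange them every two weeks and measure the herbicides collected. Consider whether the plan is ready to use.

**What might go wrong before collection day?**

Uncovered disks can begin losing strength after roughly a week in river water, which complicates handling. This rests on laboratory anecdote, so streams may behave differently.

**What if uncovered disks were essential?**

Check how long they last in local water. Try presence-or-absence screening for one to four days first, though that timing awaits field confirmation.

**What should the partnership deploy?**

A 0.2 µm polyethersulphone membrane costs little and adds no noticeable uptake lag for these herbicides. Fit one over every disk in all twelve streams.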